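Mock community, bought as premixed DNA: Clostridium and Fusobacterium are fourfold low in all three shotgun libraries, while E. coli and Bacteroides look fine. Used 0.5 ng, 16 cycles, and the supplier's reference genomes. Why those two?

Most likely it's GC bias. Both are AT-rich, at roughly 27–30% GC, against 43% for Bacteroides and 51% for E. coli. Premixed DNA rules out your extraction, leaving these causes:

1. Tagmentation, if you used it, undersamples AT-rich DNA. Switch to mechanical shearing and ligation.
2. Sixteen PCR cycles compound small efficiency differences. Try 10–50 ng with 5–8 cycles, using KAPA HiFi if your kit allows.
3. The expected values may be wrong for your comparison. Check the lot certificate, including whether it reports DNA mass or genome copies.

First plot depth against GC within each genome. Dips in AT-rich stretches of Bacteroides and E. coli would support library bias. If that's unclear, sequence a PCR-free library or check the stock by qPCR.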